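Antibody staining is meant to show where huntingtin protein lies in a cell. Yet one antibody draws its clumps as hollow rings while another fills them in. The centres contain protein, but the first antibody's site is probably less available there, for unknown reasons.

An antibody assay for the bacterial glycolipid lipoarabinomannan becomes more sensitive after mild alkali treatment, probably because this removes esters that cover binding sites. In both cases, material can be present and still escape its probe.

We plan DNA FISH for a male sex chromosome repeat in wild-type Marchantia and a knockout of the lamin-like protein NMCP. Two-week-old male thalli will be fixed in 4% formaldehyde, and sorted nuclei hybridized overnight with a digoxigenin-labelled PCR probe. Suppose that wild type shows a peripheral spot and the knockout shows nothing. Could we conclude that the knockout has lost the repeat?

This conclusion also treats failure to bind as absence, although covered sites give the same result.

| Target | Probe | Probable obstacle |
|---|---|---|
| Huntingtin | Antibody | Unavailable interior site |
| Glycolipid | Antibody | Esters |
| DNA repeat | Labelled DNA | Crosslinked chromatin |

We could therefore report a deletion that does not exist. In this knockout, fixation that works for wild type can abolish the signal even from an abundant repeat. At 0.1% formaldehyde, the mutant locus appears decondensed and internal, while wild type stays compact and peripheral.

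Unlike the esters, this obstacle comes from our preparation, so we can avoid creating it. Start both genotypes at 0.1%, using 125 µL of 16% stock in 20 mL, and compare detection with 0.3% and 1%. To test for loss, probe chromosome spreads fixed in 3:1 ethanol and acetic acid. A signal there rules it out.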